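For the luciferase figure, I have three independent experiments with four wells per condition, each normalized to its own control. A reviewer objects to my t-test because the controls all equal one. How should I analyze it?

Use a paired t-test on the logarithms of the values before you normalized them to the control. The reviewer is right that setting every control to one removes its variance, which makes an ordinary two-sample test inappropriate. Pairing accounts for day-to-day differences, and you can do it with the data you have.

1. Subtract background from each well and, if you used Renilla, calculate its firefly/Renilla ratio.
2. Take the log of each value, since luciferase effects and errors tend to be proportional.
3. Average the four wells for each condition within each experiment. These are technical replicates, so your n is three.
4. Run a two-tailed paired t-test on the three pairs of means, which has two degrees of freedom.
5. Back-transform the mean difference and its 95% confidence limits to report a fold change with its interval.

If you only have the normalized values, test the three log fold changes against zero with a one-sample t-test. This is the same test expressed differently. With several treatments sharing a control, use ANOVA on the log means with experiment as a blocking factor, followed by Dunnett's test.

The figure can stay normalized. Show the three experiment values as points with their geometric mean, ideally on a log axis with a reference line at one. Your response could read: "We reanalyzed log-transformed values before normalization to control, using a two-tailed t-test paired by experiment (n = 3, each with four technical replicates). Normalized values are shown for presentation only."

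Three experiments give limited power, so a real effect may miss significance. In that case, report the estimate, interval and exact P value, and resist counting the twelve wells as independent. If the claim is central to the paper, use the observed variation to plan a confirmatory set, fixing its size beforehand.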